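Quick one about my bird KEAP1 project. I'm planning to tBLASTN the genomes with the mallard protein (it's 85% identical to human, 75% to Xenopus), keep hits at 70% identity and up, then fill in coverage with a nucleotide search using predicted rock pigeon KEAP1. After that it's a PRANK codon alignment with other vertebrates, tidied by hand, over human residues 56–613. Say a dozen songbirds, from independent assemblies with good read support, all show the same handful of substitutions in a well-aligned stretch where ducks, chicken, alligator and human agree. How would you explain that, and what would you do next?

Your search responds to sequence similarity, so I'd first ask whether something other than KEAP1 could give this pattern. Birds have many BTB–Kelch relatives, but these are only roughly 30–40% identical to KEAP1, whereas even the frog orthologue reaches 75%. A short conserved motif might pass your cutoff, but a relative would differ at dozens of positions across a substantial stretch. A recent KEAP1 duplicate or pseudogene is harder to exclude by identity, though it should usually show up as a second locus, different neighbours or a broken reading frame.

Could the changes appear if the birds didn't carry them? Sequencing errors would scatter among independent, well-supported assemblies, and alignment errors would cluster near gaps. The pigeon query only retrieves songbird sequence, so it can't introduce substitutions unless you paste its bases into gaps. Your cutoff could hide divergent exons, which matters for claims about gene loss but wouldn't create these shared residues.

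I'd therefore read them as real substitutions inherited from a common ancestor. Agreement among ducks, chicken, alligator and human identifies the ancestral state, and the dozen songbirds most likely represent one origin per change. Those changes arose somewhere between the split from the duck and chicken lineage and the common ancestor of your songbirds, so they needn't be songbird-specific or adaptive.

Next, inspect those sites in pigeon, falcons, parrots, suboscines and New Zealand wrens to place them on the tree. Confirm the locus with reciprocal searches, a gene tree and synteny, and check for an intact, expressed reading frame. Then test for relaxed versus positive selection, allowing for GC-biased gene conversion. Map the changes onto the sensor cysteines and the CUL3- and NRF2-binding surfaces. If any look consequential, compare ancestral and substituted KEAP1 for NRF2 repression, with and without an electrophile.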